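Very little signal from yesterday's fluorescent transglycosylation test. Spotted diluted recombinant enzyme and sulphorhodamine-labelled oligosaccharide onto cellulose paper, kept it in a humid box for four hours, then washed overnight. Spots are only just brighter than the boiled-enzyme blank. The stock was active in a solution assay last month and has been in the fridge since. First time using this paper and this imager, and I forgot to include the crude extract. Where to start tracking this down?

Start by spotting a dilution series of the labelled oligosaccharide on the paper and imaging it unwashed. That checks the imager in minutes. My best bet, though, is too little reaction, since cellulose is a difficult substrate and you used diluted, month-old enzyme for only four hours.

1. The enzyme may be too dilute or have lost activity. Repeat last month's solution assay on both the stock and your working dilution. If only the dilution underperforms, make it fresh with 0.1% BSA to limit adsorption losses. If the stock has faded, use a frozen aliquot or a new preparation.

2. The paper may be a poor substrate. Try plain Whatman No. 1, both untreated and soaked overnight in 6 M NaOH (wear goggles), then rinsed to neutrality and dried. Also check that your enzyme uses cellulose at all. Ordinary XETs barely do, and need xyloglucan-coated paper.

3. The imaging may be wrong. Sulphorhodamine needs green excitation and an orange-red emission filter, roughly 560 and 590 nm. Use a fixed exposure and dry paper. If the blank is bright, the trouble is background, so wash longer in ethanol, formic acid and water (1:1:1), then rinse in water.

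4. The spots may have dried, even in a humid box. Seal the damp paper between acetate sheets under a light weight.

For the next run, spot neat and tenfold diluted enzyme, crude extract and boiled enzyme onto yesterday's paper, alkali-treated paper and, if your enzyme accepts it, xyloglucan-coated paper. Incubate duplicate sets in the dark for four hours and overnight. Signal from the crude extract alone points to your recombinant stock, while signal only on coated paper points to weak activity on cellulose.

Keep yesterday's sheet, because rewashing and reimaging may rescue it. If cellulose labelling stays faint with demonstrably active enzyme, a tritiated acceptor is the more sensitive fallback.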